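Parasitologists would normally take an unchanged phenotype after protein depletion to mean that the protein is unnecessary. But a bulky fluorescent degradation tag on a Toxoplasma kinase can impair gliding beforehand, probably through its size, leaving depletion nothing to reveal.

Yeast screens can err the other way. A foreign tail can somehow enable a protein to rescue a defect, and a detection tag can repeat the trick, so the normal protein gets undeserved credit.

Either way, the attachment's effect is read as biology.

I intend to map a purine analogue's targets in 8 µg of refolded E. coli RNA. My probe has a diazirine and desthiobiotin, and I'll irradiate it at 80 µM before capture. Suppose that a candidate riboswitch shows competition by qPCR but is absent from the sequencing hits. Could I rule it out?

My desthiobiotin could add an activity, like the tail, and so spoil the baseline, like the kinase tag. Preinstalled, it can capture enough unrelated RNA to drown a real target, probably through weak tag or linker binding. Successful competition doesn't exclude that, so I couldn't dismiss the candidate.

I can't go untagged, since I need the pulldown. Instead I'll irradiate with a terminal alkyne probe and click the desthiobiotin on afterwards, at the price of about half my material. I'll sequence triplicates against a matched ligand-free alkyne, starting with log₂ fold change above 0.5 and adjusted p below 0.05, and validate hits by competition.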